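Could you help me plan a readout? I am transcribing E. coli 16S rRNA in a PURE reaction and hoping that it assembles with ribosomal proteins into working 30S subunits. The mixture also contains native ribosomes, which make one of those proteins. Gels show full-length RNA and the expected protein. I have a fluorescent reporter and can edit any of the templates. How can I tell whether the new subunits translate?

The usual approach is to borrow a published orthogonal Shine–Dalgarno (SD)/anti-SD pair and credit all fluorescence to new subunits, but native ribosomes may read that reporter too. Leak ranges from undetectable to about 10% of normal expression, enough to rival weakly active new particles.

Test the published pair in your own mixture first. Run its reporter and a normal one with native and engineered subunits separately, including a blank without 16S.

Leak = native output from the candidate / native output from the normal reporter.

Discrimination = engineered output from the candidate / native output from the candidate.

Choose low leak and high discrimination. If the pair leaks, one option is to complement both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and start-codon spacing. Supply purified bS1, which this design needs. Leak can fall to background, about 2%, although labs' results are mixed, so repeat the test.

The new subunits may read other messages, provided native ones ignore your reporter. Finally, confirm that the complete reaction gives only background without the 16S template.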